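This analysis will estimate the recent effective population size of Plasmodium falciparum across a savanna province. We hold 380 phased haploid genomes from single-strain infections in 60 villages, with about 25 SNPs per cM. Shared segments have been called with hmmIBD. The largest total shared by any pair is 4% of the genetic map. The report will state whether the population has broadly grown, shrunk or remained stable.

We will run IBDNe on all 380 genomes with a 2 cM minimum segment length and report the trajectory with its bootstrap intervals.

We considered whether immediate relatives would need special handling. When they are sampled, their segments, inherited from ancestors less than 1.5 generations back, can help create a false dip around generation 20 despite accurate calling. Deleting those segments greatly lessens the dip in simulations, but is difficult in field data. Longer cutoffs keep them and damage older estimates. Reports from other laboratories are mixed, so anyone whose sample includes such pairs should check the effect in matched simulations.

Here, no pair shares more than 4% of the map, far below the quarter to half common among siblings. That source of distortion is absent, and we will proceed without pruning or age filtering. Removing the most similar genomes would discard useful information and could inflate recent estimates.

We will judge growth or decline from the overall trend and its uncertainty. As usual, attributing a change to a particular event will require independent surveillance evidence.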